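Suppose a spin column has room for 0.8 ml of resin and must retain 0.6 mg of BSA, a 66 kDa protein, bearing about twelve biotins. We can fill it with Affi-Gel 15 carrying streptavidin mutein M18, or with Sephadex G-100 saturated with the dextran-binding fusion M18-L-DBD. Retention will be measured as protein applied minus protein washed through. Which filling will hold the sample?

Each retained albumin sits on a ligand, so bound molecules equal tetramers present times albumins per tetramer. Converting to mass gives:

mg/ml = tetramer density (nmol/ml) × albumins per tetramer × 66 ÷ 1,000.

The oriented fusion gives 5 × 1.5 × 0.066, about 0.5 mg/ml. Amine-coupled M18, taking coupling as complete, gives roughly 15 × 1 × 0.066, about 1 mg/ml. Judging by binding per tetramer alone misses the larger factor, density. The beds therefore hold about 0.4 and 0.8 mg. Couple 0.8 mg of M18 to 0.8 ml of Affi-Gel 15.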